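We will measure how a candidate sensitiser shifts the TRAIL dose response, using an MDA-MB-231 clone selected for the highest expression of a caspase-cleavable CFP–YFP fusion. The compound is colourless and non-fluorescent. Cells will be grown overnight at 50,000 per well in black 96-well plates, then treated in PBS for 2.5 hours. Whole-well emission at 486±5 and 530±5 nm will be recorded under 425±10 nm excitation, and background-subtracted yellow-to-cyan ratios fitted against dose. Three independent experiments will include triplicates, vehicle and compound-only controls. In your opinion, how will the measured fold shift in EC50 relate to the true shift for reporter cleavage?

I am comparing two curves from the same clone, in the same saline, at the same time point, so reporter abundance, clonal sensitivity and the brief starvation are shared. The compound adds no colour or fluorescence, and the compound-only wells will reveal cleavage it causes alone. What I need to check is whether the conversion from cleavage to emission ratio also cancels.

The yellow-to-cyan ratio is not linear in the fraction cleaved, because cleavage brightens the cyan denominator. Cleaved molecules get extra weight, so the ratio reaches its midpoint before cleavage does. If cyan brightens by a factor q, and cleavage follows a Hill curve of slope n to completion, the apparent EC50 is the true value divided by q raised to the power 1/n. Taking a rough q of 1.5 and a slope of one, each EC50 reads about a third too low. If the sensitiser simply slides the curve sideways, that factor is identical in both arms and divides out exactly.

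A sensitiser might also change the slope or recruit cells that would not otherwise respond within 2.5 hours, and then cancellation is incomplete. With the same assumptions, raising maximal cleavage from 50% to 100% changes the bias factor from 1.25 to 1.5, inflating the fold shift by about 20%. Even that large change in plateau gives a modest error, which would matter for a marginal shift but hardly for one of several fold.

I therefore expect the measured fold shift to be close to the true shift for reporter cleavage, and essentially equal to it when the curves share slope and plateaus, even though both absolute EC50s will read somewhat low. If the plateaus or slopes differ clearly, I would report that too, and convert the two channels to fraction cleaved using intact and fully cleaved references before refitting.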